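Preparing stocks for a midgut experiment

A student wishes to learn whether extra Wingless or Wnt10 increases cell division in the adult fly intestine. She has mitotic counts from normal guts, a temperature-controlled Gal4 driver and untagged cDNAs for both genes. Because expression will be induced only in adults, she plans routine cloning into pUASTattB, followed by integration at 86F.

She should choose a UAS backbone with gypsy insulators on both sides of the cassette from the beginning. Controlling Gal4 does not control basal hsp70 transcription, the probable reason that untagged Wg, Wnt2, Wnt4, Wnt6 and Wnt10 in pUASTattB can kill injected animals before adulthood. Repeating injections, even cooler or with less DNA, may recover nothing, while insulation can succeed. The evidence is sparse, and Wg outcomes differ among laboratories, so she should compare survival with a harmless control and redesign any construct that selectively kills larvae or pupae.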